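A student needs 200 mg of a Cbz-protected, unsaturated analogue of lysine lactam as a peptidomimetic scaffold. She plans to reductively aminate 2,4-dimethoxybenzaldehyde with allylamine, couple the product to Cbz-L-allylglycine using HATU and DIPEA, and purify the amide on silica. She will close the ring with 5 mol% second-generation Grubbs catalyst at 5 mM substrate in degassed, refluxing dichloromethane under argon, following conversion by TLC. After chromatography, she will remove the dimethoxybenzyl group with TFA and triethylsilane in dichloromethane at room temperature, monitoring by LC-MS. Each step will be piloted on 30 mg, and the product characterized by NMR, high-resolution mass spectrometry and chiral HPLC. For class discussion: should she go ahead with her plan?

Counting atoms first, I find that joining the allylglycine and N-allyl alkenes releases ethylene and gives a seven-membered ring, which is the right skeleton for an unsaturated lysine lactam. A secondary amide would close poorly because its preferred rotamer holds the alkenes apart. Here the dimethoxybenzyl group makes the amide tertiary, so the reactive rotamer is accessible, and she removes it only after cyclization.

Could the catalyst be poisoned or diverted? Residual amine would be troublesome, but she purifies the amide first, and neither nitrogen in the substrate is appreciably basic. Working at 5 mM discourages oligomers, while reflux helps expel ethylene. Ruthenium decomposition products can shift an N-allyl double bond to give an enamide, but degassed dichloromethane at about 40°C is mild, and NMR would reveal an isomer that mass spectrometry missed. The dilution is practical too, since roughly 1.5 mmol of diene needs only 300 mL of solvent.

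Coupling to a secondary amine may be slowish, which raises the question of racemization. However, the Cbz carbamate suppresses the usual oxazolone pathway, HATU suits this coupling, and chiral HPLC checks the outcome.

The deprotection deserves the closest look. Benzyl-type groups can be stubborn on amide nitrogen, and forcing acid conditions would endanger the Cbz group. But two methoxy groups stabilize the departing cation well enough that room-temperature TFA is a reasonable choice, and Cbz generally survives it. Triethylsilane traps that cation and is unlikely to reduce an isolated, disubstituted alkene under these conditions. Cleavage may take hours, but the 30 mg pilot and LC-MS monitoring will show its rate and any Cbz loss before she commits the batch.

I think she should go ahead as planned. I am fairly confident in the route, because the remaining risks mainly concern yield and reaction time, and her pilots already cover them.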